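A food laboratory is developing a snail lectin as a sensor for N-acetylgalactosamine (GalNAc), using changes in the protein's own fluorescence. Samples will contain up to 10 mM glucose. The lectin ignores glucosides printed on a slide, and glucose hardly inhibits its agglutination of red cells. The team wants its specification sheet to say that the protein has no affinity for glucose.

**1. Do the two observations justify that statement?**

They do not, because they share a blind spot. Printed sugars are usually attached through the anomeric carbon, so they cannot enter a pocket that buries the anomeric hydroxyl. Agglutination inhibition reports only on sites that grip red cells. A separate pocket for free glucose would escape both tests, even if its affinity matched that for GalNAc. How often lectins have such pockets is unknown. For now, the sheet can say that immobilised glucosides were not bound, that glucose competed poorly and that its affinity in solution is undetermined.

**2. Which experiment would settle the matter?**

Use isothermal titration calorimetry with free glucose, GalNAc and several candidate control sugars. Load about 50 µM lectin and make twenty 2 µL injections of 20–50 mM sugar in matched buffer. Subtract the heats from injecting sugar into buffer. Adjust concentrations until the final sugar concentration is several times the dissociation constant, Kd.

If c = n[protein]/Kd is below about 1, the number of sites, n, is poorly determined. Fix it at several plausible values and check that Kd barely moves. Repeat any flat run at a different temperature, since binding sometimes produces little heat.

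**3. How should the team interpret the measurements?**

Divide glucose's half-inhibitory concentration by that of GalNAc, and do likewise for Kd. Ratios within a few fold are consistent with shared sites, whereas a much larger inhibition ratio suggests separate ones. Test a mismatch by solving the complex's structure or by titrating glucose with saturating GalNAc in cell and syringe, where independent binding should remain.

Finally, calculate occupancy as [sugar]/(Kd + [sugar]). If Kd were 1 mM, 10 mM glucose would fill about nine tenths of its sites, so it could not be assumed inert in the sensor. That would not establish glucose as a natural ligand in the snail.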